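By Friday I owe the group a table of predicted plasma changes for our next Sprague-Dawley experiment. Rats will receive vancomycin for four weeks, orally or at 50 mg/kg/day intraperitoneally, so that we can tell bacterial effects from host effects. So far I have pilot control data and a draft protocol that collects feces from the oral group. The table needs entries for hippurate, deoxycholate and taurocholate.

It's tempting to write "unchanged" down the injection column, since the kidneys clear most vancomycin. But enough might still reach the intestine to affect bacteria.

For hippurate I'll predict a fall by both routes, larger orally. Deoxycholate and other secondary bile acids get the same entry. For taurocholate I'll predict an oral rise, with no clear rise after injection. It tracks gut exposure more selectively, yet a flat value can't exclude microbial effects.

These predictions rest on sparse evidence, and biliary delivery is unproven, so the protocol must measure fecal drug and microbiota in injected rats too. I'll also specify kidney markers to help interpret hippurate, untreated and route-specific vehicle controls, consistently fasted bleeds on days 7, 14 and 28, and group sizes based on our pilot variance.

We'll model log10 ratios to concurrent untreated medians, with treatment and day fixed and rat random, then cluster responsive metabolites' t-values against vehicle. An injected profile resembling the oral one, with several secondary bile acids persistently low, cannot serve as our host-only baseline.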